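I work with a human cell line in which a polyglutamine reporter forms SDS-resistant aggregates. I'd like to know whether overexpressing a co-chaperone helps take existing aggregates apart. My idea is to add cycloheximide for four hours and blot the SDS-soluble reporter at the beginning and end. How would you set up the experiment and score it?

First find out what the soluble reporter does without the extra co-chaperone. In yeast with Weak or Sc37 [PSI+], soluble Sup35 falls once translation stops, probably because aggregates go on capturing monomer. The G58D mutant, at 1:1 with wild type, removes that fall, so demanding an increase can miss its effect. Whether your reporter also falls is a risk to check.

1. Chase empty-vector cells, measuring both soluble and total reporter. If the total drops, investigate degradation or sample loss. If only the soluble pool drops, a flat signal is the wrong reference.
2. Chase control and overexpressing cells together. For each, calculate R = soluble after / soluble before, and ask whether overexpression gives the higher R.
3. Test whether that advantage needs disaggregation machinery. Guanidine serves this purpose in yeast by inhibiting Hsp104, but human cells lack Hsp104, so you need an inhibitor validated for your suspected pathway.

If R exceeds the empty-vector value and inhibition lowers it, pursue the co-chaperone on that indirect evidence of enhanced disassembly, even if R never exceeds 1.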